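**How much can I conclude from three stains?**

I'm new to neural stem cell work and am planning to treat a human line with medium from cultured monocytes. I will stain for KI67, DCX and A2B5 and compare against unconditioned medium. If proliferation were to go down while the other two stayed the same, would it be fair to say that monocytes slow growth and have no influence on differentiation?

**Best answer:** First look at what your stem cells are sitting in. Your hypothetical is exactly what happens in Neurobasal with B27 for a human embryonic stem cell-derived line that does respond in another base. Put those cells in KnockOut DMEM/F-12 with B27, and serum-free monocyte-conditioned medium increases DCX and A2B5 as well as lowering KI67. Check passage too, because at passages 20–30 their A2B5 stays flat while DCX still goes up.

How widely this applies across lines isn't known, but one plate will test yours. Seed cells below passage 10 in each base. Give separate wells 25% conditioned medium, 25% medium incubated without monocytes, or an established differentiation inducer. Do the conditioning without serum. Exchange 80% of the medium on day 4, then count positive and total cells on day 8, since slower growth of other cells can shift the fractions.

If either base responds, continue with it and disclose any difference between them. If neither does, despite live monocytes and a successful inducer, report a negative for those conditions. Run that plate before writing "no influence".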